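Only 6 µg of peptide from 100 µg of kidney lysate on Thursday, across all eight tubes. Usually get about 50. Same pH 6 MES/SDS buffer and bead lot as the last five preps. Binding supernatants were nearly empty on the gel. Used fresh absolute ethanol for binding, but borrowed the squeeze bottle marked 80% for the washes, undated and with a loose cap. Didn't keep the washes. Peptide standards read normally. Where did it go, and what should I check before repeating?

My best bet is that it went out with the washes. An undated bottle with a loose cap may be well below 80% ethanol, through evaporation or a bad refill, and a watery wash can redissolve protein from the beads. The empty binding supernatants show that capture worked, the standards argue against an assay fault, and eight matching failures point to something shared.

Check the bottle before anyone refills it. Weigh 1 mL alongside freshly made 80% ethanol, using a prewetted tip and a few replicates. Expect about 0.86 g for 80%, 0.93 g for 50% and 1.00 g for water. A clearly heavier result would make the washes the strong favourite.

If the bottle is right, the next suspect is failed digestion, which leaves protein on the beads. If you kept Thursday's beads, heat some in SDS sample buffer at 95 °C for 5 minutes and run a gel. Plenty of protein means you may rescue the rest by digesting again with fresh trypsin at 1:50 in 50 mM ammonium bicarbonate, overnight at 37 °C. Check that the buffer is near pH 8 and the beads disperse, since overdried clumps digest poorly. Nearly bare beads support loss during washing.

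Before repeating all eight, run two spare lysate aliquots side by side, one washed with fresh 80% ethanol and one from the borrowed bottle. Keep every wash, dry them down for a gel, and compare peptide yields. If fresh ethanol restores your usual 50% recovery, go ahead, making the wash that day in a tightly capped tube. If both stay low, replace the trypsin and digestion buffer, and remeasure the lysate to confirm that 100 µg really went in.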